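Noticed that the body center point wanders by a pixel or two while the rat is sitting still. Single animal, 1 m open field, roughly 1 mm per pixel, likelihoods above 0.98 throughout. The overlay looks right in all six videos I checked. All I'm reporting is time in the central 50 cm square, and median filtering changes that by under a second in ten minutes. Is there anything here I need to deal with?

No, your tracking is fine for this measure. A pixel or two of wander is normal in pose estimation, particularly for the body center, which has no sharp visual landmark. Here it amounts to 1 or 2 mm against a 500 mm zone, so it can only change the classification when the rat is right on the boundary, and those errors tend to cancel.

You've also done the checks that matter. The overlays show that the point is in the right place, and filtering changes the result by less than 0.2% of the session.

Keep the median filter or leave it off, treat every video the same way, and state the choice in your methods. Jitter would matter more if you later added distance traveled or center entries, where small movements accumulate or register as extra crossings. For time in the center, go ahead with the analysis.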